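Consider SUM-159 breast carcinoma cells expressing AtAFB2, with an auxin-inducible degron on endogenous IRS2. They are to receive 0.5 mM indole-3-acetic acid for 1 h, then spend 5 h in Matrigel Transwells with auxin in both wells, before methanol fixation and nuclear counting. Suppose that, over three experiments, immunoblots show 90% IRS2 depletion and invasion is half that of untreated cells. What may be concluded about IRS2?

The comparison is with untreated cells, so the treated cells differ in having auxin as well as in lacking IRS2. Could the auxin itself halve invasion? It would have to kill or immobilise a large share of the cells within six hours. Although 0.5 mM sounds high, it is the usual working concentration for this kind of degron, is generally tolerated by mammalian cells over such periods, and adds little acid to buffered medium. A small direct effect is possible, but one of this size is unlikely. Auxin-treated cells lacking the tag would be the routine way to document that.

The short assay also leaves too little time for differences in proliferation to produce a twofold gap, or for much adaptation to IRS2 loss.

The reasonable conclusion is that IRS2 is needed acutely for efficient invasion of SUM-159 cells through Matrigel. The remaining invasion could reflect the residual 10% of IRS2 or pathways independent of it, so the result does not establish that IRS2 accounts for exactly half.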